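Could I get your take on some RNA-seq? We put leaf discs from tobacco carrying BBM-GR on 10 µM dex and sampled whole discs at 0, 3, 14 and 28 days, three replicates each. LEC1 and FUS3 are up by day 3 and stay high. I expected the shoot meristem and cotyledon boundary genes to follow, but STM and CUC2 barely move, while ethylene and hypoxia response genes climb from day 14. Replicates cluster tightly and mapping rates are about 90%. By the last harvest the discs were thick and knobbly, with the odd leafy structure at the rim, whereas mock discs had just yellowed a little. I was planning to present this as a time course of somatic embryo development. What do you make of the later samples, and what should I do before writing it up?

I think your later samples are mostly tissue that has switched on an embryonic programme and stalled before patterning, so I wouldn't call this a time course of embryo development yet. LEC1 and FUS3 can be activated by BBM without embryos forming. The sequencing itself sounds fine.

Three things could be contributing, likeliest first.

- Continuous BBM activity is keeping cells proliferating and preventing differentiation. That fits the knobbly discs and flat STM and CUC2, and the usual fix is a dex pulse.
- Whole discs are diluting a few real embryos or shoots at the rim. Sampling rim and centre separately would reveal them.
- Thick tissue and sealed plates are causing hypoxia and ethylene buildup, which may further inhibit development. Use smaller explants, micropore tape and fresh medium every week or two.

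The quickest check is to section or clear some late discs. Embryos past the globular stage should have both shoot and root poles and no vascular connection to the explant, whereas adventitious shoots are connected and callus lacks that organisation. Leafy structures alone could be shoots or embryos.

In your existing data, look at WUS, WOX2, WOX5, CUC1 and CUC3 alongside oleosins and storage proteins. Storage genes rising without patterning genes would support a stall. Check counts for both tobacco homeologues of STM and CUC2 too, since a flat result near zero says little.

Then run one small experiment comparing 3, 7 and 14 days of dex followed by withdrawal against continuous dex and mock, all on vented plates. Do qPCR on rim and centre at days 14 and 28, and count cotyledonary embryos and plantlets. If STM and CUC2 rise only after withdrawal, it was a stall. If they are already high in rims on continuous dex, it was dilution. If pulses still give only knobs, try an alginate bead soaked in 10 µM dex on top of each disc on plain medium. Inducing one patch may give fewer embryos that develop further, though that is uncertain for BBM in tobacco.

If you must write now, present it as the response of leaf tissue to sustained BBM activation. Unless you sequenced matched mocks, say that the changes also include wounding and culture age.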